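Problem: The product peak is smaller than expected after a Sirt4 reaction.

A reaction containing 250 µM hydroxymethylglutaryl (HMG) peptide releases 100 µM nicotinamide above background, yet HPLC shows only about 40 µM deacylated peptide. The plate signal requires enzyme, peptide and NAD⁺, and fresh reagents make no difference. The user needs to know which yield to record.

This gap arises when HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ without removing the acyl group. Good substrates can do this, and blanks lacking peptide never reveal it. Nicotinamide then overstates yield by around two and a half times.

Record the HPLC value once you have confirmed that substrate loss matches it and that an acetyl peptide gives about one product per nicotinamide. Multiply future readings under these conditions by f, the ratio of measured product to background-subtracted nicotinamide, here 0.4. Redetermine f for each new peptide, because its generality is largely untested.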